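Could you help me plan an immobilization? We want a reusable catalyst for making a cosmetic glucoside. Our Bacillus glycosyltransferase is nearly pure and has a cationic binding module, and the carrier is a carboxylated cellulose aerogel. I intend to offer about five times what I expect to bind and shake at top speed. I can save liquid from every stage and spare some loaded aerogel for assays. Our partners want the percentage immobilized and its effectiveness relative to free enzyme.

Build the experiment around two balances, one for protein and one for activity. When this type of enzyme is shaken hard with such a carrier at high loading, the unbound protein ends up less active per milligram. Crediting all the lost units to the aerogel would show your partners about double the yield and half the effectiveness that the protein figures give.

Set up two companion tubes. One holds buffer and aerogel, and its liquid will be your protein blank. The other holds enzyme without aerogel. Limited evidence says these enzymes withstand shaking alone, and this tube checks that for yours. Even perfect stability there leaves room for a loss that occurs only with carrier.

Before adding aerogel, record total milligrams (P₀) and total units (A₀). After shaking, rinse the solid, combine the rinses with the supernatant, and record the same totals (P₁ and A₁). Inspect for precipitated protein, since it would be scored as immobilized. Then assay the rinsed aerogel under the conditions used for the liquids, scaling up to the whole batch to get A_obs.

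Next, compare A₁/P₁ with A₀/P₀ and with the value for the tube lacking aerogel. The percentage of protein immobilized is 100 × (P₀ − P₁)/P₀, and its activity counterpart is 100 × (A₀ − A₁)/A₀. For effectiveness, multiply P₀ − P₁ by A₀/P₀ to find what that mass of starting enzyme would deliver, and divide A_obs by the result.

You can reduce the decline in specific activity by shaking more gently. Choose the speed by units per gram of aerogel, though, because there are slight indications that faster shaking gives the more active catalyst.

If dissolved specific activity holds steady, send either percentage. If it declines, as you should expect here, send both, identify the activity percentage as apparent, and state that effectiveness refers to the mass of protein bound.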